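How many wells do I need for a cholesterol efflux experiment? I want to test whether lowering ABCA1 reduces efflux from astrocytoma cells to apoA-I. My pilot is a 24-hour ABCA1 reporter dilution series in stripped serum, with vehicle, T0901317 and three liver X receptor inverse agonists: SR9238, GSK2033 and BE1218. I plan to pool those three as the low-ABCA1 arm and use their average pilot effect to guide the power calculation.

Settle who belongs in that arm first. Despite the shared label and scaffold, BE1218 can partially activate this reporter, while GSK2033 and SR9238 suppress it. Pooling could cancel opposing effects, and extra wells would not repair that.

For each compound in your pilot, calculate 100 × (compound − vehicle)/(T0901317 maximum − vehicle), keeping the sign. Use your intended efflux concentration, starting at or below 1 µM. Only compounds below zero by more than replicate error belong in the low arm. If BE1218 is positive but below T0901317, give it an intermediate induction arm. SRC1 recruitment to LXRβ by TR-FRET can support that assignment, although the cells determine its size.

The evidence on BE1218 is limited and conflicts with earlier reports, so let your curves decide, and confirm endogenous ABCA1 transcripts and viability.

Then run a small efflux pilot with the corrected arms. Base the power calculation on its variation between independent experiments and the smallest efflux change you care about, since reporter units do not convert directly to efflux.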